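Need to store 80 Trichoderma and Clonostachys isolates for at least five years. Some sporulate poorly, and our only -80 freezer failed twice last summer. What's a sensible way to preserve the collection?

I'd keep every isolate in two forms that need no freezer, and treat the -80 as a spare.

1. Start from young, clean cultures, single-spored or hyphal-tipped, and photograph each one.
2. Store all 80 as agar plugs in sterile water, which works without spores. Put five to ten plugs from the growing margin into about 5 mL in screw-cap vials, seal, and keep dark at 4 to 15 °C. Make three vials each.
3. Put good sporulators on silica gel. Suspend conidia in sterile 5% skimmed milk and add about 0.5 mL to 4 g of heat-sterilised, non-indicating gel, chilled on ice because wetting releases heat. Dry for one to two weeks, seal, and refrigerate.
4. Grow poor sporulators over sterile filter paper pieces, dry these thoroughly in a desiccator, and store with desiccant at 4 or -20 °C. Oatmeal agar and daily light may also coax out spores.
5. Freeze plugs in 15% glycerol, ideally in someone else's -80 or liquid nitrogen.

Revive everything after a month, before discarding the original plates. Then check a rotating quarter of the collection yearly, plus all poor sporulators, and remake any that recover slowly. Keep one set in another building, and deposit irreplaceable isolates in a public culture collection.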